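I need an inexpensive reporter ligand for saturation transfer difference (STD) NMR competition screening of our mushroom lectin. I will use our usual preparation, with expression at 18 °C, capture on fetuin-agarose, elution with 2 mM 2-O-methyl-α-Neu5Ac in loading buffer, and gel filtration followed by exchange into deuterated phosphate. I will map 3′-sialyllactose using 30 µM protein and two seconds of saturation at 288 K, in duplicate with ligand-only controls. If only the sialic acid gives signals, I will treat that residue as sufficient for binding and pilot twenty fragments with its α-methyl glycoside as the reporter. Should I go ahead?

The step that could mislead me is treating an STD map as proof of sufficiency. Saturation transfer reports which protons lie near the protein in the intact ligand. Galactose or glucose could contribute affinity through hydroxyl contacts or by holding the right conformation while giving little signal, so sialic acid signals alone would not establish that the isolated residue binds.

My purification already supplies that evidence, though. I elute the lectin from fetuin with 2 mM 2-O-methyl-α-Neu5Ac, which is the very compound I want as the reporter. It is added in loading buffer, and so small an addition is unlikely to release protein through a salt or pH effect. The glycoside therefore very probably occupies the carbohydrate site by itself, at a concentration convenient for NMR. A separate binding experiment would largely repeat what every preparation shows.

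Carried-over eluent could compete with sialyllactose or add sialic acid signals of its own, but gel filtration followed by buffer exchange should remove a small, weakly bound sugar. STD also needs the ligand to leave the site many times during saturation. That fails for tight binders, but a monosaccharide on a lectin is likely to exchange quickly even at 288 K, and the first pilot spectrum will show whether the signal is strong enough. Direct irradiation of the acetyl methyl would appear in my ligand-only controls. With 30 µM protein and two seconds of saturation, I expect adequate sensitivity, and twenty fragments is a modest loss if I am wrong.

I will go ahead as planned, mapping 3′-sialyllactose and, if only the sialic acid responds, running the pilot with its α-methyl glycoside.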